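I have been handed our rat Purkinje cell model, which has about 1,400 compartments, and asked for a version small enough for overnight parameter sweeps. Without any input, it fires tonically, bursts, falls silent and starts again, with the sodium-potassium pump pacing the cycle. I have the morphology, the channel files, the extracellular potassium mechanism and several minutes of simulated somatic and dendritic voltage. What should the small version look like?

My first thought is to merge branches and correct the area, but that leaves a short dendrite. These dendrites generate their own calcium spikes, and a nearby soma probably overwhelms the potassium current restraining them. I would expect bursts and silence with no tonic phase, whereas a shortened pyramidal model can lose bursts. Extra dendritic load is unlikely to help, so I need to put the distance back.

1. I will leave the soma alone and merge the tree into three cylinders in series, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ over its branches.
2. The essential addition is a long, thin coupler between soma and chain, carrying the dendrites' active and passive properties. I will start at 400 µm long and 3 µm across. It and its neighbor get smooth-dendrite capacitance, and the outer two get the spiny value.
3. I will calculate C as original over reduced dendritic area, then multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it.
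4. Most of my time will go into adjusting the coupler at our axial resistivity until all three phases match, recalculating C each time. Immediate bursting calls for more length. Absent bursting means trying both directions, since either extreme can remove it.
5. I will divide the potassium accumulation coefficient by C, then fit tonic duration, expecting to go perhaps a tenth to a third lower. Multiplying would cut the tonic phase short.

Against the full model's traces, I want no calcium spikes during tonic firing and one per burst. Gradually blocking the pump should drive both versions into continuous bursting and then depolarization block.

The support for this recipe is qualitative and narrow, so those checks matter. Because the coupler is artificial, I will also compare synaptic responses before anyone builds a network with it.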